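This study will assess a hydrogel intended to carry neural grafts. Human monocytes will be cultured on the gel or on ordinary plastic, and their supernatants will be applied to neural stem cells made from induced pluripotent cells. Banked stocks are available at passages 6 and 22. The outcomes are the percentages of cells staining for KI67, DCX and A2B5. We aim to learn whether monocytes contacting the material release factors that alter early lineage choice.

The usual analysis compares treated and control wells in one differentiation medium and treats unchanged markers as evidence of no effect. That could wrongly clear the gel. Neurobasal/B27 can suppress the visible differentiation response to monocyte factors even as KI67 declines, and prolonged passaging can abolish the glial response.

**Primary conditions.** We will use the early bank, below passage 10, in KnockOut DMEM/F-12 plus 2% B27. The same cells and supernatant batches will also be tested in Neurobasal/B27. This choice matters most, because no model can recover a response that the cells never made. We will avoid substituting N2, which tends to add noise.

**Qualification.** Each base will be judged on replicate variability and its response to a known differentiation inducer. Stem cell markers and sphere formation will not count as proof of responsiveness.

**Supernatants.** Monocytes will be held at one million per millilitre for 48 hours in serum-free StemPro neural medium, with viability checked on both surfaces.

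**Exposure.** Recipients will receive 5%, 12.5% or 25% supernatant for eight days. Each dose will be paired with cell-free medium incubated on the corresponding surface.

**Model.** For each marker and surface, we will fit percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor) and examine the interactions. A combined model adding surface and its interactions will compare gel with plastic. Any use of the later bank will require a conditioning × passage term.

**Interpretation.** We will accept a null only if it persists in early-passage cells across bases with working positive controls. Other flat results will be reported as condition-specific and possibly masked. The supporting evidence is preliminary and concerns one embryonic-derived line, so our comparison also checks whether it transfers. These early markers cannot establish mature fate or graft behaviour in vivo.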